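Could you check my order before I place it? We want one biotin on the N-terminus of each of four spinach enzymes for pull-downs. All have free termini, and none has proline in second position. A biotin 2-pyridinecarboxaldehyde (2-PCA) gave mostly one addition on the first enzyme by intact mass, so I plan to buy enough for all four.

Hold the bulk order, because yield, site and stability depend on the protein–reagent pair. Even 2-PCAs can attach persistently away from both the terminus and lysines, though nobody knows how often. Try aliquots of each enzyme with two different 2-PCAs, a triazolecarbaldehyde and an oxazoline. Take intact masses before and after 24 hours of dialysis at 4 °C. Wherever double additions survive, the single addition may also be misplaced, so map it by digestion and tandem mass spectrometry or switch reagents. For each enzyme, buy whichever leaves the most correctly placed single biotin on pull-down day.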